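One piece of a molecule can hold back the rest, so cutting more sometimes gives you more. Take beta-spectrin in a yeast binding test. Remove its first domain and you barely detect binding to a partner. Remove one further helix and binding is strong, probably because the site is uncovered.

Or take talin, which folds shut on itself. Delete one of its genuine binding domains and you may recover more partner than before, possibly because other sites open up. Neither protein loses function in proportion to lost sequence.

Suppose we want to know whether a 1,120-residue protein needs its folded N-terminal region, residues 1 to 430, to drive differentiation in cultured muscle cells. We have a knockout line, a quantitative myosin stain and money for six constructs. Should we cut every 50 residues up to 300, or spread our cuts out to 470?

Ask what each design leaves behind, since retained material can silence a working remainder. In the first, even the longest deletion keeps 130 residues of broken fold, our counterpart of that spectrin helix. Six negatives might persuade us that an optional region is essential.

Choose the wider spread. A truncation can regain function once the whole region is gone, and inactive nested cuts cannot exclude that, even with perfect blots. Cut at 100, 200 and 300, then at 435, 450 and 470. Plot staining as a percentage of wild type, mark the knockout baseline, and repeat any recovery in independent isolates before calling the region dispensable in culture.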